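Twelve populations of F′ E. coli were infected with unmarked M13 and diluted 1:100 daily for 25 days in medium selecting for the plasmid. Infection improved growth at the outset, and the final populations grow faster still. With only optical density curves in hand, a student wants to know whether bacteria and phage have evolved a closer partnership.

Such curves arise from whichever cells survive repeated dilution, whether or not they still carry phage. In established infections, M13 copy number and output decline, and some daughters inherit no phage.

**1. Do the curves demonstrate a partnership?**

They do not. Most populations can lose M13 under this regime, despite the initial benefit and plasmid selection, and still grow quickly. Imperfect inheritance is the likely cause, though resistance remains possible.

**2. What should the student measure next?**

She should spot 2 µl of each population's cell-free filtrate on a 0.7% agar overlay containing susceptible ancestor. A positive spot establishes production. A negative calls for PCR, because defective or integrated genomes may linger.

**3. How should she run a repeat?**

Every new well should receive 196 µl of medium, 2 µl of the preceding culture and 2 µl of a hundredfold dilution of uninfected ancestor, grown overnight from frozen stock. With matching densities, this provides about 1% fresh hosts. She should supplement uninfected controls identically and assay everything every five passages.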